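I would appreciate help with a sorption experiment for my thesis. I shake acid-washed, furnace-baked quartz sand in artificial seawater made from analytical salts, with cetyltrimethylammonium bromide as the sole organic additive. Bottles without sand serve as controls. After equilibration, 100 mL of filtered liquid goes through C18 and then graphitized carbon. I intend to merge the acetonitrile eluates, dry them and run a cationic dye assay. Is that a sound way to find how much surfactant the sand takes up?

Your plan is sound. With natural seawater I would keep the eluates apart, because anionics recovered on C18 can mask the cationics recovered on carbon, probably by pairing with them before the dye can bind. Your baked sand and defined medium supply no anionic surfactant, and you have no nonionic reading for the cationic to inflate. Merging simply gathers the same compound from both cartridges.

Redissolve the dried residue in an accurately known volume of ultrapure water and measure it against cetyltrimethylammonium standards. Correct for a procedural blank and any further dilution. The concentration in the bottle is the extract concentration multiplied by the extract volume and divided by 100 mL.

Cationics are easily lost on filters, vessel walls and cartridges, so process known standards in your medium across the working range and use those to calibrate the whole procedure. Then calculate uptake per gram as (C_control − C_sand) × V/M, where the two concentrations come from bottles without and with sand, V is the bottle's liquid volume and M is the sand mass.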